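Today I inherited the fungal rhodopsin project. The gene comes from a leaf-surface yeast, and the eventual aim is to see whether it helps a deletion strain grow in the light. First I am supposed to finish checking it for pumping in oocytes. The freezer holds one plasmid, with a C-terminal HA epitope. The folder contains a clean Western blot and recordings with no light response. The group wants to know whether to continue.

I cannot answer from this plasmid. HA is tiny, but even an epitope at that end can eliminate photocurrent, and the blot only proves that protein was made.

My first job is to restore the native C terminus. That could still leave me with poor surface delivery, so I also need a version with a leader. I will trim any predicted targeting peptide and put residues 1–105 of the rat gastric H+/K+-ATPase β-subunit, then Coccomyxa rhodopsin's first ten residues, in front. Behind the rhodopsin go the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 ER export signal.

Both will share oocyte batches with the HA version and a known pump. I will inject about 30 ng of cRNA, allow two to three days at 16°C in 1 µM all-trans-retinal, and test light responses between −120 and +30 mV.

The precedent is essentially one algal protein, so only this comparison will tell me whether it applies. If nothing responds, I need another assay with untagged protein. The growth experiment gets untagged protein too, unless a tagged version proves active.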